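When testing whether a genetic change helps yeast grow near its upper temperature limit, it is natural to shift cells from 30 °C to the high temperature and compare densities the next day. That comparison can miss a real benefit entirely. In CEN.PK-derived Saccharomyces cerevisiae growing in YPD at 40 °C, replacing native ERG1 with codon-optimised Kluyveromyces marxianus ERG1 gives no detectable gain in 24-hour OD600 in either of the first two daily passages. The engineered strain leads its parent in the third passage and stays ahead through the seventh.

The cause of the delay isn't established. The cells may need to adapt to 40 °C before the advantage appears, although the 24-hour reading could instead be hiding an early difference in growth rate. Don't assume that matching densities mean matching rates. Reading OD600 every 2 to 3 hours during the first hot passage checks this cheaply.

To compare sustained growth, passage both strains at the test temperature. Preculture five single colonies per strain in YPD at 30 °C, then inoculate each into 20 mL of YPD at OD600 0.1 and shake the flasks at 200 rpm and 40 ± 0.5 °C. Every 24 hours, record OD600 and restart each culture at 0.1 in fresh medium. Compare the strains at each passage with a two-sided Welch's t-test. Three passages are enough to reveal the ERG1 benefit, and a series of seven works for reaching stable growth and showing that the lead persists.

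At 42 °C, which is lethal to S. cerevisiae, the same replacement gives no detectable advantage, so choose a temperature at which the parent is impaired but still grows. Serial passaging is also the place to start with other modifications, backgrounds, species, media or milder temperatures, but whether a delay occurs there, and how long it lasts, isn't established. Don't treat the third passage as a general cutoff. A single shift is still the right test when only the first hot batch matters to your process.

When the goal is sustained growth in the heat and the strains look alike after one or two days, keep passaging both daily, for about seven passages, before deciding that the modification has no benefit.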